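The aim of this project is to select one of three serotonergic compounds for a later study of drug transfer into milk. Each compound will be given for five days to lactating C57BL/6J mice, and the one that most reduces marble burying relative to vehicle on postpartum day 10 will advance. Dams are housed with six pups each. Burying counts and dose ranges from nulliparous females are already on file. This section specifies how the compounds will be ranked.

Ranking will use only dams tested alone, with pups kept warm out of earshot for a fixed interval. With pups present, dams bury about one marble in 20 in home or novel cages, so all compounds would appear inactive. After confirming that vehicle counts clearly exceed this floor, we will rank nonsedating compounds by vehicle mean minus treated mean. Nulliparous records will determine neither baselines nor doses, because repeated low-dose citalopram can suppress burying in separated dams while sparing nulliparous females. Since supporting evidence is limited, a pilot in dams will set both.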